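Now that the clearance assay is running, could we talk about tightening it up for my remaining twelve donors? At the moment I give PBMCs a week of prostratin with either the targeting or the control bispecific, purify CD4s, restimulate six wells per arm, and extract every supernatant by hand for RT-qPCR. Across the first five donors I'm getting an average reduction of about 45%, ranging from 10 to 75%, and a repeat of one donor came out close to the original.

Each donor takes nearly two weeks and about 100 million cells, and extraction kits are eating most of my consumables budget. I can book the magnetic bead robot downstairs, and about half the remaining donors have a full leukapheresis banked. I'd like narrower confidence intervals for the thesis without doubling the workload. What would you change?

I'd move extraction to the robot and put the saved effort into finishing all twelve donors, each with a vehicle arm. Your close repeat suggests that much of the spread is between donors, so extra wells would add little. Assuming an SD near 25 points, going from five donors to seventeen should shrink the 95% interval from roughly ±31 to ±13.

1. Validate the robot on about 24 split supernatants, including low positives, with a spiked RNA recovery control. Then freeze and batch samples, keeping each donor's arms together.
2. Keep six culture wells, but pool equal volumes into two sets of three, cutting extractions per arm by two thirds. Save individual aliquots for investigating outliers, and extract separately near the quantification limit.
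3. Restimulate vehicle-pretreated cells from every donor, adding a prostratin-only arm where cells allow. Your comparison is fair, but a PKC agonist alone can lower restimulated RNA in some donors, which might hide killing. Flag donors whose prostratin-only arm (or, failing that, control arm) falls below vehicle by a preset margin exceeding replicate variation.
4. Use the leukaphereses for ten to twelve wells per arm only where signal is low or patchy, because sampling rare infected cells limits precision there.
5. Analyse one log ratio of targeting to control per donor, averaging earlier wells before taking logs so they match the pools. Report all seventeen together, then the twelve grouped by flag. Treat null results in flagged donors as inconclusive, but exclude nobody, since the flag may not predict response.
6. Stagger donors in pairs, keeping culture conditions unchanged so the first five still count.

Describe the endpoint as reduced inducible HIV RNA. Bank CD4 pellets before restimulation for intact proviral DNA, too.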